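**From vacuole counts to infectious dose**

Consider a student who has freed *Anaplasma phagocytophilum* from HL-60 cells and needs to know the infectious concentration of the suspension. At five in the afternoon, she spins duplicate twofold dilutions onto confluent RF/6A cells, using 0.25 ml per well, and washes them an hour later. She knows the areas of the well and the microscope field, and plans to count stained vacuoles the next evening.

The usual approach leaves the cultures undisturbed until fixation, but it wrongly assumes that every founding vacuole is still there. Exocytosis begins about 18 h after infection, eliminating primary vacuoles and scattering secondary ones. A count at 26 h may be only a quarter of the proper value, although that fraction is too uncertain to use as a correction.

Because exocytosis depends on bacterial protein synthesis, chloramphenicol prevents it. At nine the next morning, 16 h after inoculation, the student should bring every well to 105 µM. The drug stays on until 24 h, when she fixes in ice-cold methanol for 10 min.

She then averages vacuoles stained by both DAPI and anti-P44 over four 40× fields, choosing wells with fewer than 50 per field. Multiplying by the well-to-field area ratio and fold dilution, and dividing by 0.25 ml, gives infectious units per ml.

Full, perinuclear vacuoles indicate a successful arrest. This schedule derives from a single strain, so for others she should time release by hourly supernatant transfers and treat two hours beforehand.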